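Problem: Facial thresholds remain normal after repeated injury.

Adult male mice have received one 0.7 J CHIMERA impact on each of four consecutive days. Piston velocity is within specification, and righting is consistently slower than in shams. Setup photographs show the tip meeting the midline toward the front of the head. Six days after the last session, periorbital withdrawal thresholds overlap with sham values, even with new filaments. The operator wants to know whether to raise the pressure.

The forward contact point in the photographs is the first thing to investigate. Impacts over bregma lower periorbital thresholds on this schedule, whereas equally energetic impacts about 5 mm anterior may barely move them. Slow righting offers no reassurance, since either placement prolongs unconsciousness to a similar degree.

Leave the pressure as it is and make these checks.

1. Ink the piston tip and measure where its mark falls relative to the estimated position of bregma.
2. Adjust the head until the mark is centered there, and record external landmarks that reproduce the position.
3. Run shams, a bregma group as the positive control, and a group at the old position, using equal energy for both injured groups.
4. Estimate the threshold difference between the two sites with a confidence interval.

A clearly larger drop at bregma points to placement. If verified bregma hits also fail, examine the assay and the rig. This advice rests on limited evidence in males at one time point, and no exact placement tolerance is known.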